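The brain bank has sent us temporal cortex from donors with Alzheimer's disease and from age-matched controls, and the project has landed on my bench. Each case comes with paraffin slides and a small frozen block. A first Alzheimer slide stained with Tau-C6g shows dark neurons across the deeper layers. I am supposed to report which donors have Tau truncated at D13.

The natural first move is to stain the rest and count positive neurons. However, Tau-C6g labels paraffin mouse brain lacking its epitope, and its staining of Alzheimer tissue can survive preadsorption with cleaved Tau. Counts would not establish truncation.

I will use the frozen blocks for denaturing westerns. My benchmark will be about 200 ng of recombinant human Tau cut with 330 ng of active Caspase-6 at 37°C for one and four hours. I will adjust the antibody dilution until it detects that but not intact Tau, then run both beside about 20 µg of each donor's lysate. Tau-knockout mouse brain supplies an epitope-free lane, though it cannot exclude a human-specific cross-reaction. Only a Tau-sized band absent from both negative controls will count.

Evidence for this assay in tissue is thin, so I will also digest heat-cleared donor lysate. If it loses Tau12 reactivity and keeps total Tau without gaining a Tau-C6g band, I am probably missing cleaved brain Tau, as this antibody can. Either way, donors without a band go down as inconclusive.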